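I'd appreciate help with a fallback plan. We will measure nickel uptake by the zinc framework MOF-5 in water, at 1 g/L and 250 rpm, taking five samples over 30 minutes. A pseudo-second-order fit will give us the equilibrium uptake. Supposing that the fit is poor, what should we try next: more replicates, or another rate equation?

Either would still extrapolate from the opening minutes of a water-sensitive solid's exposure. As a material converts to another phase, it can lose binding sites that it has already filled. MOF-5 degrades in water, so nickel might be leaving it while your equation allows uptake only to rise. The fitted capacity could then be too high.

Early uptake sets no minimum for a transforming sorbent. ZIF-8 can finish 20–25% below its 30-minute copper uptake, probably owing to weak binding and collapse. Other groups' results are inconsistent, and your pairing needs its own test.

So extend the run first. Add samples at 45, 60, 75, 90 and 120 minutes and at 6 and 24 hours, and plot the raw concentrations. If nickel falls and then rises beyond the scatter, discard the fitted parameters. Read uptake from several agreeing late points, and use diffraction to see which solid that value describes.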